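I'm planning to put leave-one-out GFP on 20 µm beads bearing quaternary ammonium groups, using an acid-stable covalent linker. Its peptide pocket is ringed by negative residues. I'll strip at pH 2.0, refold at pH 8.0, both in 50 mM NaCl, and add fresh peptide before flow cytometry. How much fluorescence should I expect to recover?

Most people would worry about acid washing the sensor off, but your linker takes care of that.

I'm more interested in the highly charged support in dilute salt. A surface like that supplies countless weak binding sites, which together can overwhelm specific recognition. Beads carrying DNA selected to capture lead also collect other metals in dilute buffer, because the backbone and support bind indiscriminately.

Your beads are permanently positive, so they may grip the negative ring once the peptide has left. I suspect you'll recover little fluorescence, and could wrongly blame acid damage. I can't give a figure for these beads.

The precedent is this sensor on positive Ubx protein fibers, where the scaffold seems to block the emptied pocket. Having 1.0–1.25 M NaCl in both the stripping and refolding solutions restores detection, while 0.5 M fails and 1.5 M gives excessive background. Your optimum may differ. Run your planned condition alongside 0.5, 0.75, 1.0, 1.25 and 1.5 M at both stages, and keep whichever gives the highest ratio of fluorescence with peptide to fluorescence without it.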